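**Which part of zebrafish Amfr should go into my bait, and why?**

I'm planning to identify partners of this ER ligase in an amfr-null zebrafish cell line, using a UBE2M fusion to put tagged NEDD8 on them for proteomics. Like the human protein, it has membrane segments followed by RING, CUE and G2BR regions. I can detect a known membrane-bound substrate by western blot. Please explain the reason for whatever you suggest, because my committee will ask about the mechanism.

Try CUE alone and CUE+G2BR, together with the whole protein minus its RING. With mammalian AMFR, the last of these is made but labels poorly. The short cytosolic fusions give more labeling and modify membrane-anchored FAF2, which the long fusion doesn't detectably modify. Building only the long bait therefore risks an almost empty screen.

Tell your committee that this advice is empirical and the mechanism is unknown. A compact fusion may transfer NEDD8 more readily, or the long one may fold badly, sit in the wrong place or face the wrong way. CUE might also grab ubiquitinated proteins indiscriminately, so a stronger signal need not mean more real substrates. None of those explanations has been demonstrated.

The ranking isn't established in fish, so express all three with tagged NEDD8 in your null line. Use unfused Amfr as the baseline, plus UBE2M-only and binding-defective controls. Blot for bait, total conjugates and your substrate. Take forward any bait that boosts total labeling and modifies that substrate, preferably two, and rebuild if none manages both.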